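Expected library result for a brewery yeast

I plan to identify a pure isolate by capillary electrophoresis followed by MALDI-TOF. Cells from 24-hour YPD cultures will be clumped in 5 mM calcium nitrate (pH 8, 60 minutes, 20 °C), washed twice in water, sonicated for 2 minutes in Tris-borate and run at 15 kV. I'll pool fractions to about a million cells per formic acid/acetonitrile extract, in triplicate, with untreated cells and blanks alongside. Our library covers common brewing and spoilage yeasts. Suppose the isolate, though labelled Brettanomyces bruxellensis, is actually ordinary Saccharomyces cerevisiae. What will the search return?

The search should return Saccharomyces cerevisiae. MALDI-TOF identification compares the masses of abundant proteins, largely ribosomal and other small intracellular ones between about 2 and 20 kDa, with reference spectra. S. cerevisiae and Brettanomyces bruxellensis are distantly related yeasts with quite different fingerprints, and a library of brewing and spoilage species will contain both.

The step that might seem to threaten the match is the calcium treatment, since reference spectra are normally made from untreated cells. To matter, it would have to replace or shift many of the major peaks, or leave enough salt to suppress ionisation. Calcium clumps yeast by acting at the cell wall, and an hour in 5 mM calcium nitrate at 20 °C is too mild and brief to remodel the cell's stock of abundant, long-lived proteins. Two water washes and the transfer into electrophoresis buffer then remove nearly all the free calcium, leaving little to form adducts or suppress the signal. The formic acid and acetonitrile will therefore release essentially the same proteins as they do from untreated cells. Some relative peak heights may change, and the score may move slightly, but the peak positions that carry the identification will remain. Nothing in this treatment could create a Brettanomyces pattern.

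Expect all three pooled extracts to give S. cerevisiae as the top match, in agreement with the untreated cells. B. bruxellensis should score well below the identification threshold, and the blanks should give no identification. That result means the isolate was mislabelled and should be recorded as S. cerevisiae.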